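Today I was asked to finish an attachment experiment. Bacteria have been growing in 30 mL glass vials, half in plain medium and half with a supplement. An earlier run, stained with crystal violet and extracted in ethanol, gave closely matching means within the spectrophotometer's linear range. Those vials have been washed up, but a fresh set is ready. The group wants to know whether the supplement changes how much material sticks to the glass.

The earlier run tells me only that ethanol-extractable dye did not detectably differ. A supplement that changes the layer's density or composition could also change how much stain ethanol leaves behind. Extra bound dye could then stay on the glass. Neither precision nor linearity would warn me, since both concern only what reaches the cuvette. I need a second extraction from the very same vials.

1. I will include uninoculated vials, with and without supplement, as blanks.
2. I will wash three times with water, stain for two minutes in 0.05% crystal violet, and wash three more times.
3. I will add 5 mL of ethanol, make sure it reaches the entire ring, shake gently for an hour, and read at 570 nm.
4. I will drain and keep the vials, comparing their remaining color against white paper.
5. Every vial, however clean it looks, then gets 5 mL of 10% (v/v) acetic acid for an hour. I will read this at 570 nm against acetic acid. If color persists, I will repeat for all groups until readings approach the blank.
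6. Because absorbance depends on solvent, I will make standards in each. For every fraction, dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.
7. I will sum the masses for each vial, calculate recovery as ethanol mass divided by total, and report both fractions alongside the totals.

If recovery is nearly complete or equal between groups, ethanol alone is adequate, and the original answer may well stand. I will call staining unchanged only if the confidence interval for the difference in totals excludes effects we would care about. Crystal violet binds matrix too, so any claim about cell numbers will need an independent measurement.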